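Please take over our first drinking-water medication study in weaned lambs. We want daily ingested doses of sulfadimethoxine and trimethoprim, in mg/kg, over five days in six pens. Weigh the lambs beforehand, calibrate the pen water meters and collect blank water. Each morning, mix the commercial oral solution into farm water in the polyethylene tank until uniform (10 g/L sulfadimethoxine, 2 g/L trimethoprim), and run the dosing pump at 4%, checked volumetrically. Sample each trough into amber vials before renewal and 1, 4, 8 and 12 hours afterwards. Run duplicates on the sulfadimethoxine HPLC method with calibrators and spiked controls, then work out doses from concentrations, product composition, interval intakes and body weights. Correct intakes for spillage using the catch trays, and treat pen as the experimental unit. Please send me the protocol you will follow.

A 4% dilution of the stated tank mixture should deliver 400 mg/L sulfadimethoxine and 80 mg/L trimethoprim. For lambs drinking roughly 0.1 L/kg daily, that means about 40 and 8 mg/kg. Meter calibration, catch trays and the pump check cover the main volume errors. Amber vials limit light damage, and the sample before renewal closes the overnight interval. Ruminal breakdown of trimethoprim could reduce absorption, but does not alter the amount ingested.

The tank, however, must hold both drugs at 25 times their drinking concentration. Trimethoprim base dissolves in water to only roughly 0.4 g/L at room temperature, against the 2 g/L required. Acid would help it dissolve, but sulfadimethoxine needs alkaline conditions at this strength, and the product's cosolvents lose much of their effect on dilution. Around four fifths of the trimethoprim could therefore precipitate. A fine suspension can look uniform after mixing and then settle over hours, so the pump may draw depleted liquid or concentrated sediment.

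Sulfadimethoxine could meanwhile remain dissolved and give excellent HPLC results. Calculating trimethoprim from the product's five-to-one ratio would then report about 8 mg/kg when the lambs might be receiving nearer 2. Duplicates and sulfadimethoxine spikes cannot expose that error. The formulation might keep more in solution than this estimate suggests, but nothing in the plan establishes that.

The protocol will retain the stated weighing, calibration, daily mixing, pumping, sampling and spillage correction across six pens for five days, with one change: trimethoprim will be measured directly in every trough sample, using a method validated in farm water that dissolves any suspended drug before filtration. Each drug's daily dose will be its own mean interval concentration multiplied by corrected intake, summed over the day and divided by total pen body weight. Separation of the two drugs in the tank is likely, though its extent is uncertain, and measuring both should give sound dose estimates whether or not it occurs.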